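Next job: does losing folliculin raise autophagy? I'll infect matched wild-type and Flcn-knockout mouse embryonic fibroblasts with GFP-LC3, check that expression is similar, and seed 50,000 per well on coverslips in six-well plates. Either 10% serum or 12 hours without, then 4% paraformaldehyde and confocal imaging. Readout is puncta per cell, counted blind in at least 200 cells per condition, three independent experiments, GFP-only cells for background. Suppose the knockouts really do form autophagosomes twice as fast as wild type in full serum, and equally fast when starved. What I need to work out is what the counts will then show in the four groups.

A puncta count is approximately the formation rate multiplied by how long each punctum stays visible, which ends when acidification quenches GFP. Your twofold rate difference carries through if that lifetime is similar between genotypes, so that is the cancellation to examine.

Blocked clearance in the knockouts would inflate their counts, and a doubled lifetime would mimic doubled formation. But you have stipulated a real increase, and nothing here points to a block. Folliculin loss tends to activate TFEB and TFE3, which favour lysosomal capacity, so any shift is more plausibly towards quicker clearance. Lifetime would have to halve to erase your difference. That is a big change for fed cells, whose clearance is unlikely to be saturated, so modest compression is more plausible than disappearance.

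Background also doesn't cancel in a ratio. GFP-only cells won't reveal LC3-specific aggregates, and, for illustration, two extra spots would turn five versus ten into seven versus twelve. With similar, modest expression from viral delivery, this should trim the contrast without removing it.

I'd therefore expect fed wild type to be lowest, fed knockouts to show roughly twice as many puncta or somewhat less, and both starved groups to be elevated and about equal. Purely illustrative counts would be 5, 10, 15 and 15 per cell. The starved level depends on how strong the response remains at 12 hours, which your assumption doesn't fix, but the knockouts should show about half the fold induction because they start higher. That would reflect raised basal autophagy, not a defective starvation response. To argue from the counts back to formation rate, add a roughly two-hour bafilomycin A1 treatment to each group. Under your assumption, puncta should accumulate about twice as fast in fed knockouts and equally in the starved pair.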